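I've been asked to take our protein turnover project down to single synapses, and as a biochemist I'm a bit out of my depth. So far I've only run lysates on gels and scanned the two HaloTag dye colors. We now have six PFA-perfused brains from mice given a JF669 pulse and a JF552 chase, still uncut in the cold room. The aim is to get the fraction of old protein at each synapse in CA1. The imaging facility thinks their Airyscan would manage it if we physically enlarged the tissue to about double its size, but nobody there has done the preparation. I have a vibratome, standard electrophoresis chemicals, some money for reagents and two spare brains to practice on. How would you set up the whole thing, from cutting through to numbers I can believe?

I'd use a high-acrylamide, low-acrylate gel, which expands intact brain sections about twofold in pure water. Skip the usual proteinase K or hot SDS softening, since either can release your dye-bearing protein. Buy Acryloyl-X SE, sodium acrylate and 4-hydroxy-TEMPO.

Cut 50 µm coronal sections, trim to hippocampus, immunostain a synaptic marker such as Homer1 in the 488 channel and take reference images. Anchor for one hour at room temperature in 0.033 mg/mL Acryloyl-X in PBS, keeping everything dark. The monomer is 2.7 M acrylamide, 0.2 M sodium acrylate and 0.02% bisacrylamide in PBS. Use separate stocks, as electrophoresis premixes contain too much bis. On ice, add 0.002% 4-hydroxy-TEMPO, 0.2% TEMED and finally 0.2% APS. Shake sections for 30 minutes on ice, sandwich between slide and coverslip with coverslip spacers, and polymerize for one hour at 37°C in a humid box.

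Trim the gel and give it three one-hour washes in pure water. Mount tissue side down on polylysine-coated glass under water, and measure expansion against your reference images.

Results in water vary between labs and recipes, so follow this recipe as a whole and check the spares for cracks and distortion. Check retention of both dyes, borrowing labeled sections if necessary. If the tissue cracks, try PBS, accepting less expansion, or soften in 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 8. Compare 37°C overnight with 70°C for two hours, and choose the gentlest treatment that expands evenly. Wash out SDS in warm PBS before expanding.

Take Airyscan stacks with a water immersion objective, keeping settings, processing, depth and CA1 layer constant. Segment synapses in 3D on the marker, so protein age doesn't bias detection. Align the channels using beads, subtract local background and integrate each dye.

The old fraction is P/(P + kC), where P is JF669, C is JF552 and k corrects for their relative brightness. Get k from the JF669 to JF552 signal ratio of matched Halo samples, each saturated with one dye and expanded identically. An animal chased immediately after the pulse should read near one, and tag-negative tissue gives your detection floor. Treat the mice as your six replicates. Finally, compare the signal-weighted average with your hippocampal lysate results at the same chase interval, which should broadly agree.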